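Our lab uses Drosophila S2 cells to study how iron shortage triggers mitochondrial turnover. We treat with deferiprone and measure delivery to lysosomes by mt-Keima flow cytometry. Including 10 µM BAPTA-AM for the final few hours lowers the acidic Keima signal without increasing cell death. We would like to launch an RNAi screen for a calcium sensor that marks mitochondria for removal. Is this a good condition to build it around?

Hold the screen until you have measured general autophagic flux at that dose. Keima reaches lysosomes through the common autophagy machinery, which 10 µM BAPTA-AM can inhibit. Your signal could therefore drop even if no such sensor exists.

Titrate the chelator at 0, 2.5, 5 and 10 µM, with and without deferiprone, on the schedule used for cytometry. Blot for Atg8a, the fly counterpart of LC3, from sister wells with and without bafilomycin A1. Try 200 nM for 2 h, confirming that it raises lipidated Atg8a in controls. After correcting for loading, take Atg8a-II with bafilomycin minus Atg8a-II without it as your flux.

Discard concentrations that shrink this value relative to vehicle. Then rerun Keima at the remaining ones, leaving out bafilomycin because it neutralizes lysosomes. A persistent decrease would give the screen a reasonable basis. Otherwise, chelation has not shown anything specific to mitochondria.

Although 5 µM can spare flux while slowing mitophagy in human RPE1 cells expressing Parkin, fly cells may have a different window or none.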